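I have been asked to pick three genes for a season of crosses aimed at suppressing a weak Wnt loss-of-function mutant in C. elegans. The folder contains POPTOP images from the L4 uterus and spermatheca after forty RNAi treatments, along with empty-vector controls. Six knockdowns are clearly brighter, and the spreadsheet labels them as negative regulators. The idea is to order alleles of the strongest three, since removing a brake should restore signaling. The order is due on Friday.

The crosses depend on those labels, and brightness cannot support them. In this tissue, POPTOP can rise with nuclear POP-1. Losing LIT-1, an activator that drives POP-1 export, doubles or triples the signal, so I could be ordering alleles that worsen the mutant.

I'll relabel all six as "raises reporter" and delay the order. Labs differ on this behavior, so I'll check our strain first, dividing background-subtracted intensities by matched controls. I expect strong dimming with sys-1 RNAi and brightening in temperature-sensitive lit-1 animals shifted for their final day.

Two measurements will decide the shortlist. I'll image GFP::POP-1 in the same gonadal tissue, and I'll count seam cells after treating mothers, because feeding from hatching can miss fate changes. Excess nuclear POP-1 with fewer than the normal 16 cells per side suggests a gene that promotes signaling, making it a poor suppressor candidate. Extra seam cells with reduced nuclear POP-1 would justify a trial cross, although the seam speaks only indirectly for the gonad. Anything uncorroborated stays unclassified.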